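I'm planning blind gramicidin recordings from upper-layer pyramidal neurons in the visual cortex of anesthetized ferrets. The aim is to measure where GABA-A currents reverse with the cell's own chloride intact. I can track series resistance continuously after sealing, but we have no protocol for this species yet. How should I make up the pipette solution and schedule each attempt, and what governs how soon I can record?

Borrow the routine from layer 2/3 pyramidal neurons in living mouse visual cortex, and check it in ferrets, where it isn't established. Freshly add gramicidin at 80 μg/mL to internal solution at 37 °C. In those mouse cells, good patches reach about 50 MΩ within 10 minutes of sealing. Record when resistance levels off below 100 MΩ, and start over if it remains higher at 10 minutes. A slice-length wait probably wastes 20–50 minutes on each failure.

The warm, fresh, concentrated mix could explain the speed, but that explanation is untested. Good patches might also just seem quick because slow ones are discarded or lost before they open up. Neither possibility changes how I would begin.

Once you are getting fast patches, spend spare approved time following about ten slow ones for up to an hour, with losses and ruptures counted as failures. This detects only a large gain and says nothing about the cause. Lengthen the wait if it delivers more usable cells per hour than restarting, and otherwise stay at 10 minutes.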